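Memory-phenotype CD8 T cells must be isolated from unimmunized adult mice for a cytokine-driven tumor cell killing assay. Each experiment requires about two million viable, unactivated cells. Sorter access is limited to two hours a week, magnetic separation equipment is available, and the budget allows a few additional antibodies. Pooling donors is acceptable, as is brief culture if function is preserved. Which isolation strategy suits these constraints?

I'd use magnetic negative selection for CD8 cells, adding a short sort for CD44hi cells. Pre-enrichment makes this fit your slot.

- Pool spleens and lymph nodes from six to eight mice. Expect roughly 0.3 to 0.5 million memory-phenotype cells per C57BL/6 donor after losses, and check that the kit doesn't deplete CD44, as naive kits do.
- Enrich before your booking, then stain for CD8, CD44 and viability. Add CD49d if you need virtual memory cells specifically. Avoid anti-CD3, which can activate, and blocking CD122 clones such as TM-β1, which can impair IL-15 responses.
- Sort into cold medium with serum. About 40 million enriched cells at 10,000 events per second takes just over an hour, leaving time for setup and a purity check.
- Exclude NK1.1+ cells, since even a few NK cells can distort cytokine-driven killing.
- In C57BL/6 mice, add anti-Ly49 (clone 14B11) and use the Ly49− fraction, allowing extra donors. Ly49+ regulatory CD8 cells fall in both the CD44hi and virtual memory gates, and their share changes with age. This may not matter in every colony or assay, so test killing by both fractions once.

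If yield falls short, add donors first. Cells can be held overnight in about 5 ng/mL IL-7. Expansion in IL-15 gives more cells but primes cytotoxicity, so it compromises your unactivated baseline.

In weeks without the sorter, follow negative selection (including any Ly49 depletion) with titrated CD44-PE and anti-PE beads. Purity will be lower because naive cells also express some CD44, so compare it once against sorted cells. Include a no-cytokine control in every killing assay.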